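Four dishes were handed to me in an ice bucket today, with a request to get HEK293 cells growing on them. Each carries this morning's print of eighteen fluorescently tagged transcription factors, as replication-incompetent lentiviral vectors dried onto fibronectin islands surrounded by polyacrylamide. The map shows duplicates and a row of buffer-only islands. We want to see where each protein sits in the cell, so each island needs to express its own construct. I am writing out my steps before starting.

Normally I would rinse a new surface and later wash away floaters, but on these arrays both habits can put constructs on the wrong islands. I picture vector diffusing everywhere unless removed, yet it seems mostly to stay where it dried. The rinse itself may be what moves it, along with cells that have barely stuck.

So I will seed today, straight onto the dry print, gently adding cells in complete medium at about 40% confluence. The dishes will sit still at room temperature for 30 minutes, then go smoothly to 37 °C and 5% CO₂ with nothing aspirated. Floaters cannot colonise the polyacrylamide anyway. I will image in two or three days, before mounds form.

This advice has only qualitative support, so I will count the buffer-only row and divide fluorescent cells by all cells. A high fraction would send me to my pipetting and to overgrowth first. I would add a rinse only if it gave cleaner islands than unrinsed dishes from the same batch.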